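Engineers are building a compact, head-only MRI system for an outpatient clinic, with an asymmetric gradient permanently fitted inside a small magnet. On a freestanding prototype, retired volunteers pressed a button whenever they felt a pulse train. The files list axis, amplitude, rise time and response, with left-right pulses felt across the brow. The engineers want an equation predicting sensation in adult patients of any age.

First, collect left-right responses in the assembled scanner, with imaged head positions and 20–30 people spanning patient ages. The model shows why.

Someone responds when zero-to-peak amplitude G exceeds their threshold, which is approximately linear in rise time τ. Age and axial offset shift that line's intercept and slope. Calling these mean-centered covariates φₖ and assuming logistic scatter between people gives

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

At P = 0.5 the left side vanishes, so

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

Fitting the prototype files alone buries the volunteers' older ages and unknown positions in β0 and β1. Both matter most on the face-stimulating axis, where one centimeter footward may add about 20 mT/m. Thus the other axes can transfer tolerably while this one is badly overestimated.

That slope is known from only one coil, so estimate yours. Using the clinical RF coil, find first sensation at several rise times at full working depth and 2 and 4 cm out, measuring glabella-to-isocenter offset on localizers. Fit all outcomes, including those from people who never respond. Set limits below G50 for young, fully inserted patients.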